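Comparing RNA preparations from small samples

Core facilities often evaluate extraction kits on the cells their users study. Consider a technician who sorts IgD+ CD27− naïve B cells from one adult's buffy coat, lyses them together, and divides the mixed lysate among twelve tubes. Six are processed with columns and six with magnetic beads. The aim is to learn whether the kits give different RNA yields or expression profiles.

Most workers would compare the kits directly, which is correct.

Cell identity complicates comparisons between donor groups, where hidden memory cells may differ with disease. They can form almost a third of computational CITE-seq naïve gates, though apparently much less of physical sorts. Reports conflict without explanation, so check such comparisons through receptor mutations, since repeating the stain is circular. Reserve extra CD20, CD21 and CD24 gating for proven contamination.

Here, every tube contains the same lysate, so cellular composition cannot differ. Analyse yield and expression as usual.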